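Can two antibodies agree and still mislead you? In macrophage-like cells infected with mycobacteria, the cell-death protein gasdermin D can yield two fragments of almost equal size. Both antibodies detect both, but only one fragment matches the pore-forming form, so measuring them together exaggerates activation. Related molecules that run together are easily booked as the one being sought.

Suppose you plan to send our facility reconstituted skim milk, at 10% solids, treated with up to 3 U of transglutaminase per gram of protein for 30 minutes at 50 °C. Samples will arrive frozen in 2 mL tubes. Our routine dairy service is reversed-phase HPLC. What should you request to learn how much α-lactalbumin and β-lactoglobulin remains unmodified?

Your milk will also contain a family of related molecules, which one separation may fail to tell apart. The whey monomer corresponds to the pore-forming fragment, and cross-linked products are probably its unseen companions, making preservation look better than it is. A well-run gel can split the gasdermin pair, but we cannot promise that another HPLC method will clear your peaks.

Because whey peaks can increase in transglutaminase-treated milk while monomers are being lost, we report preservation as unconfirmed on HPLC alone. Please request non-reducing SDS-PAGE on a 4–20% gradient with milk protein standards, adding calibrated densitometry if you need percentages. Send identically heated and inactivated samples at 0, 1, 2 and 3 U/g, plus unheated milk, so that we can see whether the monomer bands weaken with dose.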